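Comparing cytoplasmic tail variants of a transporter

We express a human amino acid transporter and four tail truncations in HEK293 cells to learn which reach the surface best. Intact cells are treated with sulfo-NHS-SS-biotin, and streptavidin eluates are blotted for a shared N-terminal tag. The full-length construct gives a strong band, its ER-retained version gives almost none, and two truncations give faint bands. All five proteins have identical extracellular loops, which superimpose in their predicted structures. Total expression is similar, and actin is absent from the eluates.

Dismissing the faint bands as labeling failures would overlook poor delivery. Such failures arise when a surface protein lacks accessible extracellular lysines, probably the case for mouse TMC1, and call for membrane marker colocalization confirmed by fractionation. Here the exact parent labels well above its retained control, and the truncations leave its exterior undisturbed. Proceed with biotinylation.

1. Divide each eluate signal by its input to correct for expression.
2. Compare with the retained version, which defines background.
3. Average independent transfections, because differences within replicate variation are ties.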